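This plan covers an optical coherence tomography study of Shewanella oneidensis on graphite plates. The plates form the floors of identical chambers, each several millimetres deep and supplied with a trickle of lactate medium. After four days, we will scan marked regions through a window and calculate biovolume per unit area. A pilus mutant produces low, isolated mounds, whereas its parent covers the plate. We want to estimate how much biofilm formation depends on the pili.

The main estimate will come from scans taken after a standard flush. Tomography detects scattered light, so a heap of settled or dead cells can look like an attached mound. A trickle through a deep chamber does little to move such heaps. They could supply much of the mutant's signal and conceal the severity of its defect, although their share must be measured here.

Spare parent chambers will set the conditions. We will step up the flow until drifting material is gone and biovolume stops falling, staying below the rate that tears established structures. All chambers will then be scanned, flushed for the same time at that recorded flow with complete medium at growth temperature, and rescanned in the same regions. We will report both volumes and their ratio, since weak but real biofilm can also be lost.

Tomography cannot establish viability, so we will examine retained mounds by fluorescence microscopy with SYTO 9 and propidium iodide. Only retained, viable mounds will count as biofilm. Controls will confirm normal planktonic growth and restored retention after complementation.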